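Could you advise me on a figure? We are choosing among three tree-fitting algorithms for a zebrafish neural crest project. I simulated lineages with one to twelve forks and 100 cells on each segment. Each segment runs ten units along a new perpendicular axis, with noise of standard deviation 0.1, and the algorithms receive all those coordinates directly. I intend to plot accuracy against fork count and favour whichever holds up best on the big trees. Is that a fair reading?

Yes, go ahead. Such a plot misleads when a simulator lets later branches wander back towards earlier ones, because false connections then accumulate along with the forks. Your segments each occupy a new perpendicular axis, their length dwarfs the noise, and no projection squeezes them together. Non-adjacent segments therefore stay apart even at twelve forks, and there is no reason to set any trees aside. Plot branch and ordering accuracy across the whole range, show the spread among replicates, and treat a falling curve as a real limitation of that algorithm on these trees.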